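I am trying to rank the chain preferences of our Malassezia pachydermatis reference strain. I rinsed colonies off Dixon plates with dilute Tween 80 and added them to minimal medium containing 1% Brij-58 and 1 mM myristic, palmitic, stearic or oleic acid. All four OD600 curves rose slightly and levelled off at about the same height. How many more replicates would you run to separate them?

Small, similar rises can arise when cells live briefly on lipid brought from Dixon agar and Tween, then stop. Once that lipid is gone, Brij-58 is not expected to support growth even with palmitic or oleic acid, despite working for Saccharomyces synthase mutants. Neither more replicates nor less Brij will repair that.

Change the carrier to 1% Tergitol NP-40. Harvest into water, and starve about 5 million cells per ml in minimal medium without lipid or detergent, shaking for three days at 33°C. Prepare warmed, filtered stocks containing 10 mM acid in 10% Tergitol. Dilute cells and stocks tenfold into 150 µl cultures, then take hourly readings for 72 hours with shaking at 33°C. Blank each supplement separately and check for aggregates by microscopy.

Palmitic and oleic acids should give strong growth, stearic modest growth, myristic poor growth, and Tergitol alone none. This ranks the free acids only. The Brij failure is less well documented in your species than in M. furfur, so retain Brij wells with and without palmitic acid for comparison.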